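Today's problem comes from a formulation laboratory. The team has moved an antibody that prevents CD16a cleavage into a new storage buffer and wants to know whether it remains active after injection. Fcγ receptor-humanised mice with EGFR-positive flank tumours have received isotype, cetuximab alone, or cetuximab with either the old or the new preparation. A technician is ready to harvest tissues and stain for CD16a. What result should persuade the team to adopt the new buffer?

They should look for rescue of CD16a on blood NK cells. To see a loss prevented, you need cells that suffer that loss, and circulating NK cells do so under cetuximab. Blood monocytes may lose nothing at all.

So lyse the red cells, stain promptly in the cold with a CD16 clone that does not compete with the blocker, and gate live CD45⁺CD3⁻NK1.1⁺ singlets. Calculate the percentage above a fluorescence-minus-one threshold for each mouse. Confirm first that cetuximab falls below isotype. Then ask whether both preparations exceed cetuximab alone, and by similar amounts.

Many of you would have chosen the tumour, where NK cells meet their targets. Yet NK cells and macrophages there can carry less CD16a under a combination that works. Surface levels also depend on synthesis and internalisation, which receptor engagement and TGF-β may alter, although that explanation is unproven. You could end up rejecting a perfectly good formulation.

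Experience with this contrast is limited, so establish the size of the blood response in a pilot before fixing a pass mark.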